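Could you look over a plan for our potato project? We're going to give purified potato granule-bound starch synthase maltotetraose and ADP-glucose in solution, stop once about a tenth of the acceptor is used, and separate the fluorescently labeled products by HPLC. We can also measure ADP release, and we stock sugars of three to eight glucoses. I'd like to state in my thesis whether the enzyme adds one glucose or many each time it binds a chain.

Extend the experiment to longer chains. A granule-bound synthase can look distributive on short acceptors, releasing them after each addition, and then change behavior around seven or eight glucoses. Whether potato's does is unsettled, and your early stop would hide it.

1. Sample before adding donor, then follow maltotetraose until products pass seven glucoses, allowing up to a day. Watch for one length accumulating with a tail beyond it. Omit late samples in which chains shorter than four are increasing.
2. Measure initial ADP release on every stocked length under identical conditions to get relative rates, k(n).
3. Calculate distributive concentrations with dc(n)/dt = k(n−1)c(n−1) − k(n)c(n), trying a range of rates above eight. Compare them with your profiles at equal glucose incorporation. A mismatch rejects those model settings without establishing that chains stay bound.
4. Run the eight-glucose acceptor to several low conversions. Subtract starting impurities, and extrapolate the fraction of products carrying two or more added glucoses to zero conversion.

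Write your conclusion by chain length. At eight glucoses, report support for processivity if the intercept is clearly positive, and distributive action if it approaches zero.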